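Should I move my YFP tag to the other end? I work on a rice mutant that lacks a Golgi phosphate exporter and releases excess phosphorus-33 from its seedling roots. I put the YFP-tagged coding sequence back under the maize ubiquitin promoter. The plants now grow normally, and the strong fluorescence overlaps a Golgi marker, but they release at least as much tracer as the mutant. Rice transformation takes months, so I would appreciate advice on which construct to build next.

Keep the tag where it is and change the promoter. Your assay cannot yet distinguish a dead fusion from too much of a good one.

In the mutant, phosphate apparently stays in the Golgi lumen and is secreted. Under a strong promoter, some transporter can reach the plasma membrane, where it probably lets phosphate straight out. The two losses can be similar in size, even with growth restored and nearly all the YFP in the Golgi.

The essential step is to obtain two or more independent native-promoter lines in the mutant and measure their transcripts against wild type. Nobody knows how much expression is too much, so a somewhat dimmer ubiquitin line is no substitute.

Assay those together with wild type, the mutant and your current plants. Give seedlings tracer for roughly two hours, rinse them in cold solution, and sample release into medium containing unlabeled phosphate. Count the tissue at the end. Fractional efflux is medium counts divided by medium plus tissue counts. If the new lines match wild type, your tag is fine.

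Then investigate the overexpressor as a gain-of-function experiment:

1. Repeat the assay with sulfate or nitrate. Normal release argues against leaky roots.
2. Search for weak surface YFP, using an outline stain and the same microscope settings for both promoters. Protoplasts with a plasma membrane marker also work.
3. Run 100 micromolar brefeldin A beside a solvent control. It should suppress the mutant's secretory loss. Transporters already at the surface ought to be less affected, but that prediction is untested, and the drug alters other trafficking.
4. Express the construct transiently in wild-type leaves, such as Nicotiana benthamiana, against empty vector. Extra release there indicates activity, since there is no defect to rescue.

Phosphate-specific loss plus surface signal would suggest an active, partly misplaced protein. That evidence is indirect, and not every Golgi transporter behaves this way, so check yours.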